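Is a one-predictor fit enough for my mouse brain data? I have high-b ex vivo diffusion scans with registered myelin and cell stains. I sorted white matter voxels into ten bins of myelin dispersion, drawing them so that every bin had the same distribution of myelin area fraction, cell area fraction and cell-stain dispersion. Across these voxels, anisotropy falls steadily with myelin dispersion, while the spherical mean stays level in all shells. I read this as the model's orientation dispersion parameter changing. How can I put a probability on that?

Yes, one predictor is enough here, and your reading is sound.

The time to worry is when the more dispersed voxels are also the less myelinated ones, as is common in an unselected white matter mask. A lone dispersion slope then picks up a little change in spherical mean from density, and gets attributed to axons giving way to extra-axonal space. Such data need the stain metrics fitted jointly. Your bins share the same distributions of myelin fraction and the cell measures, so none of those can ride along with dispersion. The level means are also just what pure dispersion predicts.

To get the probability, carry on with your fit.

1. Regress every shell's l=0 and l=2 terms on centred myelin dispersion in the selected voxels. Keep the intercept as your baseline.
2. Multiply the slopes by the distance from dispersion's 0.1th percentile to its 99.9th. That vector is Δy.
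3. Bootstrap the voxels to estimate C, the covariance of Δy.
4. Draw about 20,000 sets of model parameters from priors for fixed mouse white matter. Alter each parameter slightly, exchanging fractions two at a time so they still total one.
5. Learn the average signal derivative μ and its covariance Σ for each alteration, conditional on baseline.
6. Compute the likelihood from Δy ~ N(aμ, a²Σ + C), integrating over the amount of change a and allowing increases and decreases. Rescale the scores to sum to one.
7. Graph the leading candidate's prediction beside your measurements and give their chi-squared distance. The probability only ranks the options you offered, so this is what shows whether the match is good.

When writing up, describe how you drew the voxels. Mention too that this scoring has had limited testing, handles one parameter or exchange at a time, and cannot control for anything your stains miss.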